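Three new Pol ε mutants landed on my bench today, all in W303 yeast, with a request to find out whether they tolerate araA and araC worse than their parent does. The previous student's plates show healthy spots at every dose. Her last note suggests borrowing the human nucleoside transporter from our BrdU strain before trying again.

A transporter would leave the main obstacle in place, because yeast barely performs the first phosphorylation of these drugs. I'll integrate human adenosine kinase (ADK) for araA and human deoxycytidine kinase (DCK) for araC. I want both, since DCK is relatively weak on araA and yeast's own adenosine kinase won't compensate. Then I'll repeat the spots on defined medium without thiamine, adenine, uracil or leucine, after fixing the relevant auxotrophies. Native uptake suffices there, so the transporter stays in the freezer unless a Pol δ proofreading control expressing both kinases responds weakly.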